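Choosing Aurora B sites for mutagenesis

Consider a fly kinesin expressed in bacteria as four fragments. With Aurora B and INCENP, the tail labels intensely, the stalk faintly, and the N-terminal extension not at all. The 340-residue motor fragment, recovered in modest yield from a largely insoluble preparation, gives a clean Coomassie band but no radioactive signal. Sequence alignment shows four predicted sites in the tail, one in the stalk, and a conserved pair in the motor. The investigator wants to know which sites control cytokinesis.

The motor must be retested in smaller pieces before the candidates are chosen. Selecting the brightest band favors flexible regions that bacteria express well. A misfolded domain can give no signal even when a segment within it is readily phosphorylated, and a clean stained band does not exclude this. How often it happens is uncertain, so compare long and short versions directly.

Design a fragment of about 120 residues around the conserved pair, cutting into the motor at loops and retaining sequence on both sides of each site. Record its solubility and assay it beside the original, with kinase-dead, tag-only, and no-substrate controls. Calculate (band signal minus background) divided by moles of substrate. Reproducible, kinase-dependent labeling of either version advances the region. Exclude it provisionally only if short, soluble versions also fail.

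Mutate conserved sites from every positive region, since the tail's intensity does not measure its importance in cytokinesis. Because shortening may expose buried residues, verify each site by substitution or mass spectrometry and seek it in native kinesin. Finally, test alanine and glutamate versions for rescue of null flies.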